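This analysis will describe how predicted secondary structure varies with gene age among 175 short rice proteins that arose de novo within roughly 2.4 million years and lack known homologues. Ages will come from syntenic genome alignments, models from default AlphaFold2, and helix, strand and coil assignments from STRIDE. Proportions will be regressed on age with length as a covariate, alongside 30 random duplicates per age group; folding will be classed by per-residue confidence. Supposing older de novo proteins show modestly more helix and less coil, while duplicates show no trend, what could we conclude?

The first thing to weigh is whether AlphaFold2 says anything useful about proteins without homologues. It loses much of its power to predict tertiary structure when the alignment is shallow, but its output does not become random. Local helix propensity depends substantially on the sequence itself, and is more recoverable than the overall fold. Random errors would also tend to obscure an age trend. To create yours, the errors would have to vary systematically with age.

There is a possible route to that. Low-confidence regions are often drawn as extended ribbons, which STRIDE calls coil, so deeper alignments for older genes could increase both confidence and apparent helix. Your duplicates would not expose this, since they probably have deep alignments at every age. However, your de novo proteins all lack known homologues, and any matches from closely related rice genomes would be nearly identical and add little information. I would expect this effect to be small, and you can check it from the alignment depths and confidence scores you already produce. AlphaFold2 can also draw helices that form only transiently or on binding, so even a confident helix need not mean a stable fold.

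The other limit is that you are comparing different surviving genes. Preferential retention of helix-prone proteins, or compositional differences at birth, could produce the same pattern as gradual change within each lineage. Over such a short period these are credible contributors, but they affect the explanation without undoing the association. Your covariate already addresses the simplest alternative, that older proteins are merely longer.

You could conclude that, after adjustment for length, older rice de novo proteins have modestly more predicted helix and less predicted coil, with no detectable corresponding trend in duplicates. That answers your descriptive question and is consistent with greater local structural propensity in older genes. Treat the helix gain and coil loss as largely one observation, since the proportions sum to one, and leave stable folding and change within individual proteins as hypotheses.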